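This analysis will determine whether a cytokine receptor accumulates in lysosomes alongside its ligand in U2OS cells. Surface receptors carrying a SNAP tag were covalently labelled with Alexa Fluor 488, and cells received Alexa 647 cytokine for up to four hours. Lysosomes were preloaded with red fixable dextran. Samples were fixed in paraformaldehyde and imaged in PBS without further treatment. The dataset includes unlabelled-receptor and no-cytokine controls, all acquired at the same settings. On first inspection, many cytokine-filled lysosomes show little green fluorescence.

Receptor delivery is conventionally scored from green fluorescence inside a lysosomal mask, which undercounts arrivals when acid dims the label. GFP fusions have this problem, sometimes even after fixation, and warrant permeabilization at neutral pH. The green label here is Alexa Fluor 488, whose brightness is essentially unchanged between lysosomal and neutral pH. The conventional measurement will therefore be applied to the existing images.

Masks will be generated from the dextran channel with a single thresholding rule. Green background will be estimated from cells with unlabelled receptor, and far-red background from cells without cytokine. After subtraction, the lysosomal proportion of each label will be calculated per cell and averaged within each independent experiment. Receptor values will be compared with the no-cytokine control at each time.

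A rise in both labels will be interpreted as joint delivery. A rise in cytokine alone will be reported as ligand accumulation without detectable accumulation of receptor label, consistent with separate sorting. Any claim about degradation will require a separate measurement of total receptor.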